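The mpeg1:mCherry reporter is meant to make zebrafish macrophages countable by turning them red. At tail wounds, though, some neutrophils turn red as well, so these other immune cells inflate the tally and have their behaviour attributed to macrophages.

My worm reading has a similar shape. A promoter chosen to confine a transgene to the germline can leave it active in the intestine too, possibly through regulatory sites in retained introns. Neither label guarantees the identity of the cell displaying it.

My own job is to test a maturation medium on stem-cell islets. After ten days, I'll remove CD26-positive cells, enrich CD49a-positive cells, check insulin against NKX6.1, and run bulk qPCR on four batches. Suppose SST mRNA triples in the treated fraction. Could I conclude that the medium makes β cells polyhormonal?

Again I'd be inferring identity from a label, which gives the intended cells credit for everything selected. My beads correspond to the reporter or promoter, and δ cells could be my neutrophils or gut. More δ cells would raise SST without any β cell changing.

This sort can retain δ cells, although labs disagree and the reason is unconfirmed, so I need my own counts. I'll stain both conditions for insulin and somatostatin with DAPI, plating sparsely so neighbours don't merge, and score several hundred cells per batch. More somatostatin-only cells would indicate carryover. To claim polyhormonal cells, I need to see more cells containing both hormones.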